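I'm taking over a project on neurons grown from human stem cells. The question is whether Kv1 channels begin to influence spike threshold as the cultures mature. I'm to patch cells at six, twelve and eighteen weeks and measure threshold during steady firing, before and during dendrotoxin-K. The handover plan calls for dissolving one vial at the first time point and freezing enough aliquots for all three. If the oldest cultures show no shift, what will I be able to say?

Each threshold shift will arise from two things: how much the channels contribute and how many of them the toxin blocks. Under this plan the cultures and the stock age together, so a growing contribution could be hidden by declining block. Patching more cells would leave that bias intact.

The warning comes from mouse cerebellar slices, where frozen dendrotoxin appears to weaken over weeks even when prepared to the supplier's instructions. Normal shifts in the deep nuclei average about 1.5 mV in putative GABAergic cells and 4 mV in putative principal cells, so a reduced effect is easily overlooked. My cultures may respond by a different amount, but I'd be storing the same reagent for twelve weeks.

First, and most important, I'll dissolve a new vial for each time point, finish with it within about four weeks, and write its age beside every recording. Four weeks is a planning figure rather than a measured expiry.

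Second, I'll measure for a small effect. I'll block fast synaptic transmission and start from the slice protocol of 100 nM for about ten minutes. In each cell I'll average at least 50 spikes before and during toxin. The voltage between spikes affects their shape and can move either way, so I'll bring it back with steady current.

Third, if a weak or absent response comes from older or undated stock, I'll test that stock against freshly dissolved toxin, ideally of the same lot. I need a known response for this, such as the threshold shift in mouse deep nuclear principal neurons. That means several cells per stock in interleaved slices, with the same concentration, exposure and perfusion system. Consistently smaller shifts would indicate weakened stock.

Fourth, if it is weaker or there's none left, I'll begin by trying the key recordings again with fresh toxin.

With a full-sized control response and limits tight enough to exclude a meaningful shift, I can take a null at face value. I'm changing the order to three vials.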